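Every response has a threshold, and repeating a stimulus that falls short won't get you over it. Think of testing a rat's touch sensitivity with filaments. The paw set ends at 15 grams, but the chin of a feeding rat often needs more. Use that set on a hundred chins and many perfectly sensate animals will seem numb, because the range belongs to another target.

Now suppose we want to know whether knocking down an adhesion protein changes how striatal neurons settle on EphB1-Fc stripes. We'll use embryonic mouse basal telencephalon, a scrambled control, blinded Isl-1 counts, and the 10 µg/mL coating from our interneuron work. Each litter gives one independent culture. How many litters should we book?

Before calculating, ask where that stimulus came from. The coating is our paw set, and the striatal neurons are our chins. At this dose even normal ones lie evenly across the stripes. A knockdown that destroyed their stop response would match the control, and more litters would only make us surer of the wrong conclusion.

Stripes that repel interneurons can be too weak to stop their neighbours, so pilot a fivefold higher coating. Run 50 µg/mL with 80 µg/mL clustering antibody beside 10 with 30, each with matched Fc-only stripes. Confirm that scrambled-control striatal neurons accumulate at 50, then calculate your litter number from the size and variability of that preference.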